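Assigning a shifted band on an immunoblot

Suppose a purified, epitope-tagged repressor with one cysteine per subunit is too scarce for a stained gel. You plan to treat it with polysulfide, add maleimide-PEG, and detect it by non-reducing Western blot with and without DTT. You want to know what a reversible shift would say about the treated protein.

Blot a treated, unlabeled aliquot beside the other two, leaving all three unboiled, and keep the dimer region when trimming the membrane. A polysulfide-treated single-cysteine protein can run entirely as a dimer without label, yet appear as a DTT-reversible PEGylated monomer with it. Labeled lanes alone give no warning of this. If the unlabeled protein is monomeric, a persulfide is a fair assignment. If a dimer disappears on labeling, take the adduct as evidence for added sulfur, and do not assign the protein's previous form from this blot.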